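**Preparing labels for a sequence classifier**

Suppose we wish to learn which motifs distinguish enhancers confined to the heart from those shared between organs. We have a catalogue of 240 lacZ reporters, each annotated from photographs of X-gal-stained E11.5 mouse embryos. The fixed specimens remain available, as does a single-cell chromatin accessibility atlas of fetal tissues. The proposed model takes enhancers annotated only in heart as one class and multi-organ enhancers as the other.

At E11.5 the liver is rich in blood, naturally coloured and directly beneath the heart. Probably for these reasons, its staining can be overlooked or credited to the heart even in a clear photograph. The heart-only class may therefore contain shared enhancers, and the model could learn liver motifs as cardiac ones. Audit the labels by sectioning before training.

1. Rescore the photographs, considering heart and liver separately. Regard every negative liver as unsettled.

2. Take each enhancer's strongest overlapping atlas peak, normalise for depth, log-transform, and calculate z = (value − mean)/standard deviation across cell types. Prioritise enhancers that peak in liver populations, including erythroblasts, together with the heart positives, however clean they appear. Accessibility predicts activity only modestly and must never supply the label.

3. Embed without xylene, which can remove the X-gal product and so appear to confirm a wrong label. Tell whoever processes the tissue. Starting from 70% ethanol, use 20-minute baths of 80%, 95% and 100% ethanol, the last three times, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. Preferably dewax and mount without xylene as well.

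4. Section heart and liver at 5 µm. Locate the product in bright field without counterstain, and identify tissue with haematoxylin and eosin.

5. Accept intracellular liver staining seen on at least two sections, examining the round, dark erythroblasts of the sinusoids as well as hepatocytes. Check background in a nontransgenic specimen and stain retention against the photographs.

6. Require three concordant independent embryos for random insertions or two for targeted ones, cutting more when a new domain emerges. Store positive/scorable counts and the examination method with each label.

Move confirmed heart-and-liver enhancers into the shared class. Mark uncut liver negatives "not detected in whole mount" and treat their liver status as missing. The general error rate is unknown, and a prioritised audit cannot estimate it; that would require sectioning a random sample.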